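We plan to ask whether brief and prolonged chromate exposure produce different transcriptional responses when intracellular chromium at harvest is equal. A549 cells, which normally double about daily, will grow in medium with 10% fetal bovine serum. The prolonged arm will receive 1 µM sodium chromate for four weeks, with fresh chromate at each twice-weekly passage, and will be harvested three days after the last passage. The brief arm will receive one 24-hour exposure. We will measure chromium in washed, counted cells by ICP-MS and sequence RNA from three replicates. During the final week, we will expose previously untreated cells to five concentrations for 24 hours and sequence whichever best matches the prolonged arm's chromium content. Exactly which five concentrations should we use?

My first instinct is to match cumulative exposure: 1 µM × 28 days suggests 28 µM for one day. But that assumes chromium keeps accumulating in each cell for a month. Chromate is reduced and largely trapped inside cells, yet every division halves their share. Chromium acquired a week before harvest is diluted 2⁷, or 128-fold, so only the last few days should matter.

With steady uptake and daily doubling, the final day contributes one unit, the previous day a half, and so on. Since 1 + ½ + ¼ + … = 2, I would expect a match near 2 µM if uptake is proportional to concentration.

Could it be higher? Crowding or toxicity might slow division, although twice-weekly passage limits crowding. Even a doubling time of two days would only double the plateau, giving roughly 2 × 2 = 4 µM.

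Can I assume the match lies above 1 µM, then? That requires uptake to continue undiminished, which nobody has measured here. The prolonged cells are harvested in three-day-old medium, whereas the brief arm gets fresh chromate. Cells and medium components may consume chromate or reduce it to poorly absorbed chromium(III), and four weeks of adaptation might lower uptake. If uptake effectively stopped a day after passage, two further doublings would leave ½ × ½ = ¼ of a one-day load, plus a little carryover. A series starting at 1 µM could therefore overshoot at every point.

I would use 0.25, 0.5, 1, 2 and 4 µM sodium chromate. I expect the best match around 1 to 2 µM, though I am considerably surer of the range than of that value. As one precaution, I would run ICP-MS on spare prolonged-arm cells in week two, three days after passage, alongside a 24-hour 1 µM sample, while there is still time to shift the series.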